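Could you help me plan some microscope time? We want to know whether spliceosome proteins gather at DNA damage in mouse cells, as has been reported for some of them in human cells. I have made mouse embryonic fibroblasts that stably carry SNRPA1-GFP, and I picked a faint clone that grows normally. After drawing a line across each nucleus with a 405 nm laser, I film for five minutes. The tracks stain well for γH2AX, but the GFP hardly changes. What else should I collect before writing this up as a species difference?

First find out whether your clone has any protein to spare. Until binding sites saturate, a stripe scales roughly with site abundance × affinity × free fraction. In a faint clone, most tagged SNRPA1 may be busy splicing and unable to move within minutes, so even good binding sites could give a flat trace.

1. Check how the human protein was expressed in the reports you are following. Transient transfection often supplies a surplus that your clone would lack.

2. Compare your clone with fibroblasts transiently expressing about two to four times as much. Record every nucleus's brightness before damage, using fixed settings.

3. Give the faint clone vehicle, 50 μM DRB to inhibit transcription, or 100 nM spliceostatin A to inhibit splicing, in separate dishes. Either drug can release occupied protein. Pretreat for about an hour, because a day's exposure can deplete repair proteins such as RAD51.

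4. Keep the laser dose constant and image immediately. Subtract background and calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Values above one indicate recruitment and values below one indicate exclusion, provided they exceed the noise in undamaged regions. Confirm that GFP alone is not recruited.

5. Read the conditions together. If extra expression and both drugs uncover a stripe, limited supply is plausible. Test this by photobleaching undamaged nuclei, where the drugs should speed recovery. If mobility rises while any recruitment falls at comparable damage, consider binding sites that depend on transcription.

6. Repeat the comparison for any other subunit you want to discuss. In human cells, SF3A3 leaves tracks, and these drugs deepen its exclusion.

Steps 2 and 3 matter most. The explanation rests on one recruited protein in one human cell type, so it needs this test in mouse. Claim a species difference only if it persists at comparable expression, and remember that an induced stripe does not show that the endogenous protein normally accumulates.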